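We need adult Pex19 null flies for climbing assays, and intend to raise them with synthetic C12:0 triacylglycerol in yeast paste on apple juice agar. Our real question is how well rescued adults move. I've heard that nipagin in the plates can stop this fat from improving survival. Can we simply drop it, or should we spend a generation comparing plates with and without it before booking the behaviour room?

Your fat is synthetic C12:0, fed to Pex19 nulls on apple juice agar, which is exactly the combination in which the masking is established and omission works. You can drop nipagin without a pilot. Keeping it would cost you the extra survivors, and you would be measuring movement in flies whose diet had not improved survival.

Use fresh plates of 2% agar, 2.5% sucrose and 25% apple juice. Begin with 5% fat in fresh paste made from 42 g of yeast and 10 ml of tap water. Set up five plates of 25 first instars per condition, adding more to meet your need for adults, and log microbial growth.

Within that production run, include unsupplemented mutants, a coconut oil group and healthy flies on each diet, all on the same agar. Count adults per plate so that the climbing scores come with their own evidence of rescue, and state the medium in your methods. Go ahead and book the room, and rear the first cohort without nipagin.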